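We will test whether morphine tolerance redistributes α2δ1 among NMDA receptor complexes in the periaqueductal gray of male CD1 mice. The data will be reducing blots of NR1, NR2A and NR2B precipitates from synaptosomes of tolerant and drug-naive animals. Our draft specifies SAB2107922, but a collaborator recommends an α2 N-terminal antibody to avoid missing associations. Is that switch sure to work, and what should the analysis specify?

For the drug-naive group, yes. The N-terminal antibody detects α2δ1 with all three subunits, whereas SAB2107922 largely misses it with NR1 and NR2B. The switch works whether the cause is sugar masking or lower sensitivity, both of which remain possibilities. Without it, redistribution would be judged against a falsely NR2A-specific baseline. Performance after morphine has not been established, so we will confirm the calls with δ1.

1. Every precipitate and IgG control from both groups will be probed with the N-terminal antibody C5105, with the groups sharing gels.
2. HPA008621 will be used to detect the much smaller δ1 chain. Where δ1 is missing, we will verify the N-terminal band before accepting an association.
3. For each sample, the outcome will be the unsaturated N-terminal signal near 150 kDa, minus its IgG background, divided by the recovered bait signal.
4. We will compare groups separately for each bait and judge redistribution from changes in these N-terminal ratios.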